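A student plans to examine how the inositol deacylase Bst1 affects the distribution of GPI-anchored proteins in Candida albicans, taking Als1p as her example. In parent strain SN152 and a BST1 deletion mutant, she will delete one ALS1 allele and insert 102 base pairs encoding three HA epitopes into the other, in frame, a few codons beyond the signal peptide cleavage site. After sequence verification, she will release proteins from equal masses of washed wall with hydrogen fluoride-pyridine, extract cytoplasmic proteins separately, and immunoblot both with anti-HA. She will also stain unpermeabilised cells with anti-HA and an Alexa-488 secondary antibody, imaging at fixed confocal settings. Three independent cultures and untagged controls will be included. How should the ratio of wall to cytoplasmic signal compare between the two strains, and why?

Bst1 removes the acyl group from the anchor's inositol in the ER, shortly after the anchor is attached to protein. This permits normal lipid remodelling and efficient ER export, upstream of transfer to wall glucan. Without it, Als1p should still be made and anchored, but reach the wall less efficiently.

If she got a misleading answer with clean controls, I would look first at the tag, since sequencing and untagged cells cannot show that the tagged protein traffics normally. However, it adds only 34 residues to a very large protein, beyond the signal cleavage site and far from the C-terminal GPI signal. It could affect adhesion, but she isn't measuring that. To spoil the comparison, it would have to largely block delivery or act differently in the two strains. Both are unlikely, and surface staining with a wall signal in the tagged parent would exclude the first.

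The other unseen step is recovery. An acylated inositol makes anchors resistant to PI-PLC, but HF-pyridine cleaves the phosphodiester linkage chemically, so it should release wall-bound Als1p from both strains. Retained Als1p will mostly be membrane-associated, so her cytoplasmic fraction should be an ordinary detergent-containing or low-speed lysate that keeps membranes. Discarding them would understate the accumulation, although the wall loss would remain visible.

She should expect a lower wall-to-cytoplasmic ratio in the BST1 deletion than in SN152, with less HA-Als1p released per mass of wall and relatively more in the cytoplasmic extract, reflecting protein held in the secretory pathway or other membranes. Surface staining should be weaker too, though probably not absent. The design is suitable for showing that Bst1 is needed for efficient delivery and anchoring of Als1p to the wall.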